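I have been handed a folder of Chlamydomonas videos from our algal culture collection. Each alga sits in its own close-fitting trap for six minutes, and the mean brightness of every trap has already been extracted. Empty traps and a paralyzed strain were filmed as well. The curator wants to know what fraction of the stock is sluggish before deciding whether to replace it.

I could score each video once and split the histogram, but would a low score mean a sluggish alga? Tightly trapped bacteria can alternate between lively and quiet periods. If these algae do too, I would be condemning good swimmers for bad timing. I don't know that they do, so I need to look within traces.

I'll calculate the standard deviation in moving 5-second windows, divide by the empty-trap value, and plot each alga separately. If the pooled values, weighted equally by cell, have two modes, I'll fit two Gaussians and split where the weighted curves meet.

Then each alga gets a fraction of windows spent low. Above 0.9 I'll call it persistently sluggish, below 0.1 persistently lively, and otherwise switching. Those limits are guesses that I should vary.

The curator gets all three proportions, with average time spent low listed separately and any overlap with the paralyzed strain noted. If longer excerpts keep reducing the sluggish count, it is only a ceiling. If no alga switches, whole-video scores will do.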